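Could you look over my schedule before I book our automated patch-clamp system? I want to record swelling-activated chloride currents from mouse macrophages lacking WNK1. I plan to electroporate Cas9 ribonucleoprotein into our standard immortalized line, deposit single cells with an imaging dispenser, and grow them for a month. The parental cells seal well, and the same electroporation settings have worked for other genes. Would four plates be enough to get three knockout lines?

Switch to a line lacking ASC, NLRP3 or caspase-1 before adding plates. WNK1 loss promotes the ion depletion that activates NLRP3, so nulls in your standard line will probably die during outgrowth, however Cas9 is delivered. Your recordings should not need that pathway. In a deficient parent, budget for roughly one null per five clones, screen 30–40, and take controls from that same parent. That yield is tentative, especially with electroporation, so confirm nulls by sequencing and blotting before booking. Should you need the inflammasome, use Cre deletion in floxed cells without cloning.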